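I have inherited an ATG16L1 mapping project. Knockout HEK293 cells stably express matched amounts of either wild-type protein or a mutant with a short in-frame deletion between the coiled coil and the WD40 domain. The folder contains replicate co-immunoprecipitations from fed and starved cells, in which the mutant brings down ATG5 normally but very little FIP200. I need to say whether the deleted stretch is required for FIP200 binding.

A partner disappears from a pull-down when its site is lost or damage elsewhere interferes. Deleting one WD40 repeat can cause such interference, wiping out FIP200 binding and LC3 lipidation, whereas removing the whole propeller can leave delayed autophagy with poor basal turnover. Reports differ, so I would test that locally for any propeller deletion.

This deletion leaves all seven repeats intact and lies in the known FIP200-binding region. I will divide FIP200 signal by recovered ATG16L1, compare with wild type across replicates, and report the stretch as required for efficient binding.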